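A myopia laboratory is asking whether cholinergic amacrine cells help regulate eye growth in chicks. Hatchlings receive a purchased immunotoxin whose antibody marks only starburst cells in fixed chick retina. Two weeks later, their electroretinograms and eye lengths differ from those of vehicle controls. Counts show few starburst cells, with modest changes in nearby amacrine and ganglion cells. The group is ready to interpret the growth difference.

Start with a cell class whose normal density is C. If treatment removes a fraction L, the remaining density is T = C(1 − L), so L = 1 − T/C.

Every class has its own L, set by uptake and susceptibility in the living eye. An absence of antibody staining does not make it zero. Nor does a small L among the target's neighbors constrain another layer. Horizontal cells can have an L as large as that of starburst cells while photoreceptors appear intact and most ganglion cells persist.

Each L must therefore be measured, which calls for vertical sections through the entire retina. Test calretinin and calbindin in control chicks to learn which horizontal cells they reveal, then add ChAT and a ganglion cell marker. Count each class per millimeter at equivalent eccentricities and the recording age, treating birds as replicates. Record thickness too, and remember that eye enlargement can itself dilute cells.

Since fading expression also lowers T, verify unexpected deficits with a second label. Whether chicks suffer such damage must be established locally. Until the outer counts are in, or if they reveal substantial loss, the growth difference can be assigned only to the treatment.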